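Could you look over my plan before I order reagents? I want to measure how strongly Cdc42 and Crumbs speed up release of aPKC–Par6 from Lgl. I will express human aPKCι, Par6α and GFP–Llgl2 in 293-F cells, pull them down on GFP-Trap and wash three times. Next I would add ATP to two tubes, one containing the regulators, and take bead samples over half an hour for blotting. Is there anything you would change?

Yes, add ADP to your order and load the complex with it before anything else. Otherwise your control tube will lose some 80% of its aPKC–Par6 in the first few minutes, leaving the regulators almost nothing to improve on.

Keep everything at 16 °C in 10 mM MgCl2. Preincubate with 10 µM ADP, then supply 100 µM ATP. The regulated tube also gets 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM Crb3 C-terminal peptide. It should empty in about a quarter of an hour, while the control stays mostly bound. Describe that as dissociation. Faster ADP release is the likely mechanism, but a blot cannot establish it.

Spend your first day running both tubes on mock-treated and ADP-treated halves of one preparation, sampling at 2.5 and 15 minutes. A mock sample that holds in ATP and releases with regulators needs no loading. A loaded sample that still empties quickly calls for titrating ADP or loading time. If you see suppression by ADP and rescue by regulators, make preloading your standard procedure.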